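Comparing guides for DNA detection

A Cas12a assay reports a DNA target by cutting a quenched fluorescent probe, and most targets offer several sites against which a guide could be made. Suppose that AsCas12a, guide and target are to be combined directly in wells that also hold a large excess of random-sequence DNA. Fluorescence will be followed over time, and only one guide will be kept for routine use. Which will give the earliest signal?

Most people would race the guides against pure target in buffer and keep the winner. That ranking is unsafe, because random DNA slows some guides severalfold more than others, enough to reverse their order. Counting decoy sites does not rescue it, since guides differ even when their decoys should be equally frequent.

The seed, meaning the first eight spacer bases, is a useful starting point. Guides with seeds rich in purines (A and G) are generally slowed less than those rich in pyrimidines, and low GC content seems to help. Even a purine-rich seed can suffer a threefold delay, so sequence supplies only the shortlist.

Pick several guides with purine-rich, low-GC seeds and no strong spacer structure. Run each in triplicate at 37°C, with and without the random DNA at its working concentration, and include no-target controls. Subtract the controls and record the half-time, when each trace first exceeds half its maximum. The half-time with background divided by the half-time without gives the slowdown. Keep the guide with the shortest half-time in background.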